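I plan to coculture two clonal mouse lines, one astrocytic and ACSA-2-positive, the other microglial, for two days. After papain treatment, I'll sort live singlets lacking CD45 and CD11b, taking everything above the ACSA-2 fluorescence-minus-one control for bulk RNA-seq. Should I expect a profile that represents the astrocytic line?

Taking every positive event does invite the question of what else is stained, because a shared marker lets other populations pass for the target. In adult mouse brain, the same gate admits ACSA-2-intermediate events carrying neuronal and endothelial RNA, even though neurons survive poorly. Brain sorts therefore need to be restricted to ACSA-2-high cells.

That problem requires neurons and vessels in the starting material, and your dish holds only two clonal lines. It has neither source, whether as cells or as fragments, and your CD45 and CD11b exclusions deal with the microglia.

So yes, expect an astrocytic profile. Set the threshold from your control, and collect the whole positive population, dim and bright together, as you planned.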